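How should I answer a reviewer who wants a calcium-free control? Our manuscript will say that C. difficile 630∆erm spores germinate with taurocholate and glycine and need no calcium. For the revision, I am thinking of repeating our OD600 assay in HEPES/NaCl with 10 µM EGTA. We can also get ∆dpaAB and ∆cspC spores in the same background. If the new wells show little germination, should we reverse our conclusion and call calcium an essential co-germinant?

No. Expect inhibition, because EGTA starts blocking these spores at 2–10 µM even though they germinate without added calcium. Removing trace calcium disrupts anything that depends on it. It could be a downstream cofactor or a signal acting with glycine, and your proposed control cannot distinguish those roles.

Give the reviewer two experiments. First, use ∆dpaAB spores, which have no calcium dipicolinate store to release onto their neighbors. Incubate them at 37°C in ordinary 50 mM HEPES and 100 mM NaCl, pH 7.5, with 0.2% taurocholate and 50 mM glycine. Label this "no added calcium." OD600 falls only 10–15% in an hour, so run ∆cspC spores for settling and confirm weak responses with a SleC cleavage blot.

Second, titrate EGTA on the store-free spores to the lowest dose that largely blocks germination. Compare no addition, EGTA, equimolar CaCl2, and both, and present this as a depletion test.

Your original wording also goes too far. Once the first experiment shows germination, replace "need no calcium" with "need neither added calcium nor their calcium dipicolinate store."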